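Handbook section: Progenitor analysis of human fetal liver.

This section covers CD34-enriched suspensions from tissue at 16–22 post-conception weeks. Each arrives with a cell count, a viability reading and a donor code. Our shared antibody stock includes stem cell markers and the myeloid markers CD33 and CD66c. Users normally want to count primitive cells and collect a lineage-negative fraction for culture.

CD66c and CD33 each label many, possibly most, CD34+ cells in this tissue, so routine myeloid exclusion risks discarding stem cells.

1. Stain an undepleted aliquot with each marker in its own channel, because pooling hides individual effects.
2. Set thresholds with fetal fluorescence-minus-one controls, because the main peak may be positive.
3. Measure the percentage of CD34+CD38−CD45RA−CD90+CD49f+ cells carrying each marker, because this predicts phenotypic stem cell loss.
4. Exclude on either marker only if that loss is negligible. Check every donor, because the supporting evidence is limited.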